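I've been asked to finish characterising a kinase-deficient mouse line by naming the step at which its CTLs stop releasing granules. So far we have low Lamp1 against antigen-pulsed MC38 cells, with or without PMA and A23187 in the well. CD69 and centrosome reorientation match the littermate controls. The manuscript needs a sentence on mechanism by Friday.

I can't write "exocytosis" yet. Bypassing the TCR leaves the need for integrin attachment in place, and neither CD69 nor centrosome position tests that. I'll measure Lamp1 with drugs alone and see how much adding MC38 cells raises it. If only that rise is missing, I'll suspect adhesion or force transmission, and count conjugates per total T cells. Results elsewhere are mixed, so I must check that targets really boost our drug-treated controls. For now, my sentence will list adhesion, granule delivery and fusion as open possibilities.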